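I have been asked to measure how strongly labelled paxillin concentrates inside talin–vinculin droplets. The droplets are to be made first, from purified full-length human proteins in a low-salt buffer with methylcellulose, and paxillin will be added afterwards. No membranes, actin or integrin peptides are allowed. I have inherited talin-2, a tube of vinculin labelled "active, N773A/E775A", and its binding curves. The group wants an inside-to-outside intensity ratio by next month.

I need droplets before I can have a ratio, and this vinculin is unlikely to make any. Nothing else here opens talin, so vinculin must lose both of its head–tail contacts. N773A/E775A weakens only one, however good its binding curves look. I will add K944Q, R945Q and K1061Q to that full-length construct. The D1 fragment is no shortcut, probably because it binds talin without connecting dimers. This requirement comes from low-salt, crowded conditions, so I will image both mutants with talin-2 in our buffer before adding paxillin.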